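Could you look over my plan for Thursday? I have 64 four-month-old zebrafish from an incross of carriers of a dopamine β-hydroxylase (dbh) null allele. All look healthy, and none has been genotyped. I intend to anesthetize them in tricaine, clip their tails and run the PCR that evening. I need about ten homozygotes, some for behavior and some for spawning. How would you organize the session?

Make the bath 0.08 mg/ml buffered tricaine before the first fish goes in: 4 ml of 4 mg/ml stock plus 196 ml of system water. Adult dbh homozygotes often die after the standard 0.16 mg/ml but survive half that, and you cannot yet identify your expected 16. Clip each fish once it rolls over and ignores a gentle pinch, with its gills still moving. Never strengthen the bath for slow fish. This dose rests on one laboratory's experience, so check survival on Friday. Keep spare breeders too, because homozygotes sometimes die around mating.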